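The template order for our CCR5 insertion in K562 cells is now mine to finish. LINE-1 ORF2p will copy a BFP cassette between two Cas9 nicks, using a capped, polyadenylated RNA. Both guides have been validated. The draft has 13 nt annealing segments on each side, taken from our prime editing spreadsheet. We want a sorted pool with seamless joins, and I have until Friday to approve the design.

I am changing both segments to 30 nt before ordering, because their length affects accuracy. Perfect pairing does not guarantee the starting point: ORF2p seeks out poly(A), accepts mismatched primers and probably initiates there, adding unwanted bases that sorting will miss.

For the first-strand join, I should expect around half the reads to be clean with the draft and perhaps four-fifths after lengthening, at comparable yield. Stretching to 50 nt could cost insertions. Since little is known across loci, I will measure our own yield and score each join's indel-free fraction separately.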